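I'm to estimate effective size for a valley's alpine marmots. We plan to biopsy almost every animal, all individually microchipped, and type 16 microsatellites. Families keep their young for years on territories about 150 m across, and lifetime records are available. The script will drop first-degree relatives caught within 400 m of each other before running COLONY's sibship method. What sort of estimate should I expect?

Counting an animal twice would be the obvious fear, but the chips take care of that. What catches my eye is that the exclusion rule is much larger than the social unit. When nearly everyone is sampled, a rule like that discards established members of other groups too, and the result may say as much about the rule as about the population.

My 400 m takes in the neighbours and some of their neighbours. My first instinct is to expect a high Ne, because fewer siblings imply more parents. But I can't trust that direction. In wolves sampled close to a census, stretching the distance from 10 to 25 km can take roughly 40% off the estimate. Lost breeders might be responsible, or a smaller sample with few markers. Neither explanation has been tested, and the pattern is known from just one population. So I suspect a low figure, which could be mistaken for a valley in genetic trouble, but I can't promise one.

I'll reset the main run to one territory, 150 m, and keep 75 and 400 m for comparison, noting the sample sizes. Random subsets as small as the 400 m set should help show whether numbers alone matter. I can't borrow the wolf rule of one unit of Ne per pack, so I'll calculate demographic Ne from territorial adult numbers and the mean and variance of offspring that win territories, using completed lives only. I'll favour the distance that follows that benchmark.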